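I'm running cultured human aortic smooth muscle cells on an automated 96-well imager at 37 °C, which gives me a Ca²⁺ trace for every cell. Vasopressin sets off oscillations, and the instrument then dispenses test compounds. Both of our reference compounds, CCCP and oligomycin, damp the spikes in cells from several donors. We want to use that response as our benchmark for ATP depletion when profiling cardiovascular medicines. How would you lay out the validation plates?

Most people would first repeat the two reference compounds and accept their agreement as proof of ATP depletion. However, oligomycin backs up electrons in the respiratory chain, favouring reactive oxygen species (ROS) that can inhibit IP₃ receptor-driven spiking. Part or even most of its effect could be oxidative, so build your plates around antioxidant rescue.

1. Assign wells to vehicle, 1 µM oligomycin for 20 minutes, or 1 µM CCCP. Duplicate every condition with 10 µM MitoTEMPO, a mitochondrial antioxidant. Image the same fields before and after dosing.
2. On a matching plate, read total ROS and superoxide, as superoxide alone may look unchanged. Include pyocyanin as the positive control and N-acetylcysteine as the negative control.
3. Load further wells with TMRE to verify that CCCP depolarizes mitochondria and oligomycin does not.
4. Divide each cell's F/F₀ trace by its asymmetric least squares baseline. Extract spike height and rate, and keep the slow plateau as a separate readout. A steady plateau argues against reduced Ca²⁺ entry.
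5. Express inhibition as 1 − after/before and average within donors. Test the difference with and without MitoTEMPO directly, pairing by donor, or using Welch's test if the groups are unpaired.
6. If you can, photorelease caged IP₃. Release that survives oligomycin but fails once CCCP is added supports separate mechanisms.

If only the oligomycin wells recover, your benchmark includes a ROS effect, while CCCP probably works through depolarization. If both recover, ROS may underlie both. Where inhibition remains, confirm that MitoTEMPO stopped the ROS rise and assay ATP. Should a donor's cells ignore oligomycin, combine it with CCCP to test whether the uncoupler drains ATP by reversing the synthase.

Support for this mechanism comes from limited work in unpressurized arteries at room temperature, without ATP measurements, and other findings are mixed. Let your own plates determine whether it applies to warm cultures.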